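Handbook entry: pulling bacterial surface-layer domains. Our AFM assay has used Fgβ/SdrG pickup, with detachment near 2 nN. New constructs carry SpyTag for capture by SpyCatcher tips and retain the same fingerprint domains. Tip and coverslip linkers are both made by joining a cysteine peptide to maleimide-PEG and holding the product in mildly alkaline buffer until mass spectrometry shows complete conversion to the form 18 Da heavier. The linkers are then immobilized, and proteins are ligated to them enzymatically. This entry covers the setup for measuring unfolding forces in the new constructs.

1. Review the attachments at both ends. Covalent pickup can lower the accessible force when maleimide-thiol adducts still have closed succinimide rings. Repeated reversible pulls probably strengthen such anchors by promoting hydrolysis, whereas a covalent tether is broken on its first loading. Our linkers have already gained 18 Da, the water added on ring opening, and this holds for both tip and coverslip. They start in the stronger form, so the standard setup applies.

2. Keep the present cantilevers and a deflection range that comfortably covers 2 nN. There is no conditioning benefit to lose, and therefore no reason on that account to plan for lower forces. Calibrate sensitivity and spring constant for each cantilever, since every force depends on them.

3. Ligate the proteins and measure in the normal buffer. Add no further alkaline incubation or pre-stretching. The rings are already open, and alkali could destabilize the proteins.

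4. Record a short initial run, as for any new construct. This confirms that pickup is specific and that the peaks stay within the detector's linear range. Replace the tip when pickups become rare, because each covalent capture uses up a SpyCatcher.

5. Keep only single tethers with the expected fingerprint pattern. Parallel tethers share the load and inflate the apparent strength.

6. Calculate each loading rate as retraction speed multiplied by the slope of force against piezo displacement just before the event. Compare constructs at matched rates, because unfolding and rupture forces depend on how quickly load is applied.

7. Report medians and upper percentiles with the number of traces. The single highest force tends to rise as more curves are collected.

8. If a domain stays folded, state the force that its tethers actually reached. The measurement says nothing about its stability beyond that load.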